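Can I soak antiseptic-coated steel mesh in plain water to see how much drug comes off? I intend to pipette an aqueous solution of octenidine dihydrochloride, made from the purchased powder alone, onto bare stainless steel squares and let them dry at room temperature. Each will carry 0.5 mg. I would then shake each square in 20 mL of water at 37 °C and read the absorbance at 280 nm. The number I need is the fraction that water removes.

Yes, water is the right liquid for this.

It gives a misleading picture of releasable octenidine when the drug has been printed at 210–220 °C inside 9:1 polylactic acid:polyethylene oxide. Those prints shed almost none in water, although nearly the whole load emerges within three days in a 2 wt% solution of the surfactant Tween 20.

Your coating dries at room temperature on bare metal. The drug never gets hot and has no polymer around it, so you are simply redissolving the water-soluble salt you bought. Besides, you want to know what water takes off, and a water soak measures that directly.

Make your standards in water and use the soak from an uncoated square as the blank. Dilute any sample that reads above your top standard, and allow for that dilution. Multiply the concentration in mg/mL by 20 mL, then divide by 0.5 mg to get the fraction removed. Run the soak as you have described it.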